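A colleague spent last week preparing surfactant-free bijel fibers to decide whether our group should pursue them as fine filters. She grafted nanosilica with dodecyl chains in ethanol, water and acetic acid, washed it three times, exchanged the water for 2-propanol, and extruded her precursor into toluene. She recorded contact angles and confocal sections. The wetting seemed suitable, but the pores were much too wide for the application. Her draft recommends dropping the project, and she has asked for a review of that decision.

Postpone the decision and repeat the preparation with the washed silica raised to pH 7–8 before it meets 2-propanol. Use 0.1 M NaOH, follow the addition with a meter, and stay well short of pH 10, above which silica dissolves. Sensible starting pairs are pH 8 with 13% functionalization and pH 7 with 17%.

The draft assumes that washed particles are free of acid, yet hers probably left the water at about pH 3. Their low ionization follows them into the alcohol and favors coarse domains. Neutralizing the dispersion can take pores from around ten micrometers to below one, which could reverse her verdict.

Her wetting data offer little reassurance, since dried films give similar angles either way. It is also tempting to think that added charge would delay adsorption and enlarge the pores, but in this system they get smaller.

The cause is not established, and other silicas may behave differently. She should cast adjusted and unadjusted portions together, then inspect cores as well as rims for large cavities before judging their promise as filters.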